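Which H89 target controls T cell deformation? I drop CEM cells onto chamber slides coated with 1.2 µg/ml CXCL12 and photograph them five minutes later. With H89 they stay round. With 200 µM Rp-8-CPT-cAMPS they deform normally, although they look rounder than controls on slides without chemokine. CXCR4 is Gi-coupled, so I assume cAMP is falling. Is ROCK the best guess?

You haven't excluded PKA yet. In CEM cells, CXCL12 actually produces a quick, modest, short-lived rise in cAMP, which depends at least partly on calcium. That extra cAMP competes directly with your Rp compound, while H89 acts at the ATP site. Rounding on the blank slides suggests that your antagonist copes with basal cAMP and may just be losing after stimulation.

The most useful change is to coat at 0.3 to 0.4 µg/ml alongside your usual slides. Stay with 200 µM antagonist for 30 minutes, and make sure vehicle cells still deform. Calculate roundness as 4 × area/(π × major axis²), then ask whether the drug shrinks the difference between blank and coated slides.

For independent support, try cell-permeant Ht31 (20 µM, one hour) and its inactive control on the original coating. Also check with a biosensor that PKA turns on before the shape changes. If all three tests agree, report a PKA contribution and show both coatings.

Competition here is an inference from limited drug evidence. Should the biosensor show that PKA stays off while cells deform, ROCK becomes a reasonable lead.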